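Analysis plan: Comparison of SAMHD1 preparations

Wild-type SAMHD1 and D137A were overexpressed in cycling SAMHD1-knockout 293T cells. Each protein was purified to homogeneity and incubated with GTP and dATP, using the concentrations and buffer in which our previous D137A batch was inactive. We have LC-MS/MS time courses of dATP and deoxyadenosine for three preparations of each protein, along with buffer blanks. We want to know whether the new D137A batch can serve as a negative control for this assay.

We expect D137A to track the blank. That expectation would be unsafe for dNTP pools inside overexpressing cells, where regulatory mutants can retain partial activity and a catalytic mutant is the proper null. Here the cells only supplied the protein. Hydrolysis is measured after purification, under conditions in which D137A is already known to be defective, so the standard analysis applies.

For each preparation, we will fit deoxyadenosine formation against time over the linear range, subtract the blank slope and divide by enzyme concentration. We will report the mean rate and its confidence interval across preparations. Loss of dATP should agree with product formation, and wild type must show clear turnover for a run to count.

We will accept the D137A batch if its rate falls below the assay's detection limit. Because reports on these mutants differ among laboratories, the analyst should verify this for every preparation. Acceptance will cover these reaction conditions only.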